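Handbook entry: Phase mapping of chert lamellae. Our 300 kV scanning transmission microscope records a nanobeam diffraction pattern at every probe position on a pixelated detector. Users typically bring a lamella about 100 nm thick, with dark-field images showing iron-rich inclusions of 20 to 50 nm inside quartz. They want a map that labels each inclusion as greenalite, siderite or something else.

Amorphize the quartz before collecting the map. Even a narrow probe crosses the host above and below an inclusion, and electrons diffracted by both crystals produce extra spots that survive a quartz mask.

1. Calibrate on untouched quartz, and finish texture images and defocused-probe valence measurements. The treatment is permanent and may alter chemistry.
2. Save a quick scan as a baseline.
3. Illuminate the whole mapping area at normal imaging intensity, condensing slowly if necessary. Quartz loses its order sooner than greenalite or siderite. Avoid parking a focused probe, which can damage greenalite.
4. Stop once a halo near 4 Å replaces the quartz reflections, because their double diffraction disappears with them.
5. Map at low dose and unchanged tilt. Genuine inclusion spots should match the baseline, whereas new ones suggest decomposition.
6. Label edge-on plates as greenalite only if they show both 7.2 Å layers and the roughly 23 Å superlattice, since related silicates share the first. Keep convergence small enough to separate disks 0.43 nm⁻¹ apart.

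No dose thresholds have been measured, so rehearse on a spare inclusion.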